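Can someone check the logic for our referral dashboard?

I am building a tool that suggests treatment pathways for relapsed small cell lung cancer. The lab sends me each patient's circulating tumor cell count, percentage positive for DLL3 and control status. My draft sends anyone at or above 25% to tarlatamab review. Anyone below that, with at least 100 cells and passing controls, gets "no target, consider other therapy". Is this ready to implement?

Your rule could steer potential responders away from tarlatamab while making the decision look certain. If the lab's antibody binds DLL3's cytoplasmic tail, altered splicing may abolish staining yet preserve the extracellular site that the drug needs. Such a sample would pass both safeguards, since extra cells can share the variant and control lines do not reflect patient splicing.

Add an epitope field and remove automatic exclusion. For plentiful cells that are negative with a tail antibody, display "cytoplasmic epitope not detected, drug binding undetermined". Have that status request a validated extracellular stain on another pretreatment aliquot, ideally unpermeabilized, plus amplification and sequencing of the transcript's tail region against a positive control.

Map extracellular staining with altered splicing to "false negative supported". Map two negative domains with little transcript to "low expression in sampled cells". Leave anything else unresolved, and send every category to a clinician.

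Low scores are unfavorable on average, and nobody knows how often splicing misleads. These branches are clinically unvalidated, and your provisional 25% threshold needs revalidating whenever the antibody changes.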